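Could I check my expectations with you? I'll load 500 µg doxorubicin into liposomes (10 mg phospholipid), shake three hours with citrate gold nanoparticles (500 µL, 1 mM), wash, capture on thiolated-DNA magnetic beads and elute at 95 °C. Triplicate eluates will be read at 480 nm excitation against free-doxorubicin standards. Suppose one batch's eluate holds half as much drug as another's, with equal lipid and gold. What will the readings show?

The signal depends on both the amount of doxorubicin and how efficiently it emits, so I first consider the gold. It can quench nearby molecules and absorbs some excitation and emission light. With equal gold and lipid, though, it should remove a similar fraction of the signal in both eluates. That would bias absolute amounts while largely preserving their ratio. Without drug, I would expect only a small scattering background.

Self-quenching could matter more, because crowded doxorubicin inside liposomes gives less than twice the signal at twice the load. To flatten the comparison, most of the drug would have to remain crowded when read. At 95 °C, however, the bilayers become very permeable, and no trapping gradient is described. Much of the drug should escape into the far larger eluate volume, which also takes it away from the gold. Any heat degradation should remove similar fractions from both.

I expect the poorer batch to read roughly half as high after blank subtraction, perhaps slightly more than half if some drug stays membrane-bound. Absolute amounts may read low against free standards, so for those I would dissolve an aliquot in detergent, spin out the gold and use detergent-matched standards.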